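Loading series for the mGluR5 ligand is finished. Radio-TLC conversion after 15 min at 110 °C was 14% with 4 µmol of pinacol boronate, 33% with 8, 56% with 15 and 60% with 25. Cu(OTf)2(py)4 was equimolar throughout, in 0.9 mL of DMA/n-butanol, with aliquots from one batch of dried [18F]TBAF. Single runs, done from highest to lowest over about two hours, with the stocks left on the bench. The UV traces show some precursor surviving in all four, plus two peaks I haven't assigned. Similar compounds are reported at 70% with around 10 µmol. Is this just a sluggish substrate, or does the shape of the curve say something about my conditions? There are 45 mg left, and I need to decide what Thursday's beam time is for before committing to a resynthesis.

I'd suspect the conditions first, starting with order of addition. Stirring copper with the fluoride before adding boronate can roughly double conversion at low loading, possibly by forming a copper fluoride complex, though this needs checking on each substrate. The steep rise and plateau also fit bicarbonate from the TBAF tying up a fixed amount of copper. However, loading is confounded with stock age.

Use Thursday for duplicates at 4 µmol boronate, with fresh stocks in shuffled order:

1. Repeat the original conditions. Improvement implicates ageing.
2. Unless you already do, stir copper and TBAF for 5 minutes at room temperature, then add boronate. Improvement means your curve overstates the precursor needed.
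3. Raise copper to 15 µmol. Improvement means copper was limiting.
4. Quarter the TBAF aliquot at constant total volume. Improvement implicates base or water.

That costs 32 µmol, or 13 mg at a molecular weight of 400. Keep air in the vials, and co-inject the protodeboronated arene and phenol, your likeliest unknowns.

If nothing helps, try 120 °C in half the volume. Hold the resynthesis until then, since 56% is already usable.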